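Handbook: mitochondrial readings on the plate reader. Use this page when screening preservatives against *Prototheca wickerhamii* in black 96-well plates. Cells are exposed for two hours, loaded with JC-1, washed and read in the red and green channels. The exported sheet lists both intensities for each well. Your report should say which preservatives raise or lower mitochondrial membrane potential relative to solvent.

1. Stain CCCP wells alongside the others. This depolarizer should lower red/green, but limited cytometry evidence shows it can raise it in this species, mimicking hyperpolarization.
2. Subtract background and divide each red/green ratio by the solvent ratio, so that 1 means no shift.
3. Check CCCP first. Unless it falls clearly below 1, report increases only as possible mitochondrial perturbation of unknown direction. Never flip the scale, since the dye may not follow potential.
4. Confirm any direction with a second uncoupler-validated probe, because a passing control gives only provisional support.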